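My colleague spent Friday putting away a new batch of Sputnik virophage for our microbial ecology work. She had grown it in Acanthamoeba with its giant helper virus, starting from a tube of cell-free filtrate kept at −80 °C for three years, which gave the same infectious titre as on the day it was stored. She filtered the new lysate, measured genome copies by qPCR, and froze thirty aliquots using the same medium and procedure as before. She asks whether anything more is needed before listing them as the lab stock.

Her approach is sound, and the aliquots need only the ordinary checks.

Frozen filtrate is a concern when the free particles do not survive freezing, as is reported, on thin evidence, for the mavirus-like virophages of Cafeteria. Those are archived by letting them integrate into a host without inducible virophages, freezing cloned carrier cells, and later inducing them with giant virus.

Here, the starting tube settles the matter. It held free particles of this very virophage, spent three years frozen under the same conditions, and kept its infectious titre. A steady qPCR count alone would not have shown survival, because inactive particles still contain DNA, but an infectivity assay does. Making carrier cells would add weeks of work, and would require integration and reactivation that she has not established in this system.

She should finish the job as usual.

1. Label the tubes with the isolate, passage, medium and date, and record the genome count and the parent stock.
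2. Thaw one aliquot and add some to amoebae without helper virus. The cells should stay healthy and neither virus should multiply, which checks that filtration removed the helper.
3. Add serial dilutions of the same aliquot to replicate amoeba cultures with helper virus. Score virophage multiplication by qPCR against the starting level, and calculate the endpoint titre.
4. Include cultures given helper alone, to confirm that the helper stock and amoebae contribute no virophage.
5. Record the titre after thawing, and use that figure to set experimental doses.
6. Reserve a few tubes as seed stock, preferably in a second freezer, so that future batches start from a low passage.
7. Thaw each working tube only once, and check the titre again whenever a new batch is grown.

If the controls are clean and the titre is adequate for her experiments, she can list the frozen filtrate as the lab stock.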